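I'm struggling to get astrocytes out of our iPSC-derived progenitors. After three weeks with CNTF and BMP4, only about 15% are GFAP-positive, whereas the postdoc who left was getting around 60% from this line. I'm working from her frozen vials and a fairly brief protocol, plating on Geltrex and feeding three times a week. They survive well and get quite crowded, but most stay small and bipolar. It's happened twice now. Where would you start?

I'd start with passage number. Early progenitors are still neurogenic and respond poorly to CNTF and BMP4, and she may have expanded hers well beyond the passage she froze.

1. Check her records, then compare your cells with some expanded three to four weeks longer.

2. Crowding suggests continued proliferation. Remove any FGF2 or EGF, compare 10,000 and 30,000 cells per cm², and split before confluence.

3. Try fresh CNTF and BMP4 at 10 to 20 ng/mL each, with and without 1% FBS, an easily unrecorded ingredient.

Stain a current well for SOX2, HuC/D, CD44 and S100B. Mostly SOX2 alone or HuC/D means they aren't gliogenic yet, whereas CD44 with S100B suggests immature astrocytes needing another two or three weeks.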